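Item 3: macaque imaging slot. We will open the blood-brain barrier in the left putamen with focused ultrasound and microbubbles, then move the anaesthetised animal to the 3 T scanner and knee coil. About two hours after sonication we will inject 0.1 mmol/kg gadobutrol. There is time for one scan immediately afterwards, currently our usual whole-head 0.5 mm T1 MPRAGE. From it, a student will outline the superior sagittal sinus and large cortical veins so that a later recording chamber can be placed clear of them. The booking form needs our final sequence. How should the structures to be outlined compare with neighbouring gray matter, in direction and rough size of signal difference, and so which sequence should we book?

The contrast depends mainly on the T1 of venous blood during acquisition. A dose of 0.1 mmol/kg gadobutrol should leave roughly 0.3 to 0.7 mM in blood over the following minutes. With a relaxivity near 4.5 per mM per second, blood T1 falls from about 1.7 seconds to 0.3 to 0.5 seconds. Cortex, with its intact barrier and small blood volume, stays near 1.3 seconds. At a usual inversion time, blood has therefore recovered much further than gray matter.

For the veins to appear dark instead, something would have to destroy that recovered signal. Susceptibility is the strongest candidate, since concentrated gadolinium and gas bubbles both shorten T2*. However, the concentrated first pass lasts seconds, whereas a 0.5 mm whole-head acquisition takes many minutes and uses an echo time of a few milliseconds. Microbubbles clear within minutes and will be gone after two hours.

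Flow could also remove signal, but pronounced venous flow voids belong mainly to spin-echo sequences. In a short-echo gradient-echo readout, venous velocities cause little dephasing. Blood entering from beyond the knee coil might escape inversion, which would only leave it bright.

The sonication could matter if leaked contrast obscured the vessel margins. The barrier will probably still be open, but the putamen lies well away from the dorsal veins. Normal dura enhances beside the sinus and may slightly widen its outline, a harmless direction of error for chamber clearance. The sinus and large veins, about one to three millimetres across, span enough voxels to trace.

Book the usual 0.5 mm T1 MPRAGE immediately after gadobutrol. The superior sagittal sinus and large cortical veins should be clearly brighter than neighbouring gray matter, at roughly two to three times its signal. The direction is close to certain, while the exact ratio depends on sequence timing.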